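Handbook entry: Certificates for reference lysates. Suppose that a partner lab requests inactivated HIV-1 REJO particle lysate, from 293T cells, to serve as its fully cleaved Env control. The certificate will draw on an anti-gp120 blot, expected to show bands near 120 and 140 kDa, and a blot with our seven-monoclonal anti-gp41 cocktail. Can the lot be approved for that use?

The usual approach approves the lot if the cocktail stains neither band. In this material, however, the cocktail stains free gp41 strongly while missing an upper band that the gp41 antibody 2F5 stains weakly.

1. Probe a parallel blot with 2F5 at 2 µg/ml, because the cocktail alone cannot exclude precursor.
2. Look for faint staining near 140 kDa, since that band probably contains uncleaved gp160.
3. Leave "fully cleaved" off the certificate, because strong free gp41 proves only that some Env is cleaved.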